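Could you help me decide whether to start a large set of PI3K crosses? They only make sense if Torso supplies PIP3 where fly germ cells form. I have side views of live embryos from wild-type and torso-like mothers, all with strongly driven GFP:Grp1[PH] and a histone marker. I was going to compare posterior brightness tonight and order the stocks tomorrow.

First film individual pole buds, aligning the movies on cycle 10 metaphase. Your side views could wrongly cancel the crosses, because this sensor can stay polar and even spread without Torso signaling, possibly by binding other lipids. Divide each bud's raw mean membrane intensity by its mean cytoplasm, average within embryos, and plot the preceding 300 seconds. Expect any decrease at metaphase, since 150 seconds earlier the genotypes may look alike. That timing comes from limited evidence on torso itself, so confirm it in a separate torso-like pilot, then compare embryos by Mann–Whitney test.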